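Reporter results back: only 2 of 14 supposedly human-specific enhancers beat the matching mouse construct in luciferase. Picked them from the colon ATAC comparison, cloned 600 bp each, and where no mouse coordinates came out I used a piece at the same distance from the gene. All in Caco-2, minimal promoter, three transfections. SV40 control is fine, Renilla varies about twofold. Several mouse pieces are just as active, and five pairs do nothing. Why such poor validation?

Most likely, many candidates aren't human-specific in activity. A missed mouse peak or failed coordinate conversion can look like specificity, and plasmids can activate sequences that are closed in tissue. Your distance-matched pieces aren't orthologues, so score those pairs separately.

First, inspect mouse ATAC signal at all 14 loci, locating missing orthologues through flanking alignments or an independent multispecies alignment such as Ensembl EPO, which can place regions that liftOver misses. Reclone any you find, and favour candidates with a replicated, quantitative difference and human H3K27ac. For true insertions, compare the human region with and without the insertion.

The five silent pairs may not be enhancers, or may need factors Caco-2 lacks. Check Caco-2 accessibility, then try 1 to 1.5 kb fragments or another colon line.

Twofold Renilla variation is tolerable, though three transfections can miss modest differences. If true orthologues still match, try mouse intestinal cells, since the difference may lie in the cellular environment.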